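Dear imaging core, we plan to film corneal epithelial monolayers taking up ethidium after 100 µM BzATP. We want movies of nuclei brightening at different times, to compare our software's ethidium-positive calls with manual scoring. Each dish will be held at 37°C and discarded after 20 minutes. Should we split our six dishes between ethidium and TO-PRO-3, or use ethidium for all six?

Delayed death from BzATP needn't concern you, since the dishes won't be kept. The subtler question is whether an appearance is being taken as proof of a further ability. Freshly spun silicone fibers, for example, can look perfect and still yield a membrane that passes almost no air. Likewise, ethidium-bright corneal cells can exclude the larger TO-PRO-3, so their staining doesn't prove that the P2X7 large pore has opened.

That error needs a gap between what you see and what you want, and your project has none. Ethidium-stained nuclei are themselves the product, and your software and human scorers will judge the same images however the dye got in.

Use ethidium for all six. We'll excite at 543 nm, collect near 605 nm, and take a frame every few seconds.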